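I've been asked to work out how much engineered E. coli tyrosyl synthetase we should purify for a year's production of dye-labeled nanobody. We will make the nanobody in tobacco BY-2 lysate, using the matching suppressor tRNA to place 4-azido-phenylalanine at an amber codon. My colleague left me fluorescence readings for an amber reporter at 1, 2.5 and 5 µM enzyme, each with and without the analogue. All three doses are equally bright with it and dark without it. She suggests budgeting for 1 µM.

Before I budget for this enzyme, I need evidence that it does anything, and every well so far contains it. BY-2 lysate can suppress amber codons with just this tRNA and the azide, probably because tobacco synthetases charge the tRNA. That signal also needs the analogue, so a dead preparation could have produced her whole plate. The flat titration might mean excess enzyme, inactive enzyme or activity hidden by the host.

The reaction I most need is one with everything except the synthetase. I'll proceed as follows.

1. I'll run that reaction (H) in replicate beside the complete mix (C), a mix lacking only analogue, a template-free blank and a reporter without the amber codon (R). I'll start with 5 mM analogue, 50 nM PCR-generated tRNA template and her three doses.

2. I'll use purified enzyme, since lysate still expressing it can wipe out most of the yield, probably by competing for expression machinery.

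3. After subtracting the blank, I'll calculate total suppression as C/R, host-only suppression as H/R and gain as (C − H)/R. The budget depends on the gain. It isn't a catalytic rate or the share of product our enzyme charged, because both routes use the same tRNA and ribosomes.

4. I'll credit a dose only if C reproducibly beats H. If both sit near R, I'll reduce analogue or tRNA and titrate again from zero.

5. If our enzyme accepts O-propargyl-tyrosine, I'll cross-check with that, including both of its omission controls.

6. I'll check the product by click labeling or mass spectrometry, neither of which identifies the charging enzyme.

Evidence for host charging is thin and the host enzyme is unidentified, so I must measure H in our own lysate. If there is a useful gain under production conditions, I'll budget for the lowest dose that delivers it. If the lysate alone makes enough nanobody, with azide only at the intended site, we may need no enzyme at all.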